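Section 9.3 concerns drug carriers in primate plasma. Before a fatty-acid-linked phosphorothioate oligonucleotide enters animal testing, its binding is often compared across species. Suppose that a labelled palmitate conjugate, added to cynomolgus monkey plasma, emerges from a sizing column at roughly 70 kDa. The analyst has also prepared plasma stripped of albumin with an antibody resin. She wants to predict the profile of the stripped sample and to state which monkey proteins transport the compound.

It is natural to reason that palmitate binds albumin and will move to lipoproteins once albumin is gone. This ignores the phosphorothioate backbone, which binds proteins in its own right. Histidine-rich glycoprotein (HRG) binds with low-nanomolar affinity and is close to albumin in size. The peak may therefore stay put, and predicting a lipoprotein carrier could overstate the size severalfold.

First, measure dissociation constants by fluorescence polarization with 2 nM probe. Use monkey albumin, HDL, LDL, transferrin and HRG. Test the oligonucleotide with and without palmitate to reveal binding that does not need the tail.

Second, weight every carrier by w = C/Kd, where C is its molar concentration of binding sites. Its share at trace probe levels is approximately w/(1 + Σw). This ranking over a complete panel matters most. As an arithmetic exercise, suppose that the weights are 2,000 for albumin, 250 for HRG and 50 for all lipoproteins together.

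Third, remove albumin, update the other concentrations, and sum the shares within each elution window. In the exercise, HRG now carries 250/301, or about 83%, so the main peak remains at 60–80 kDa. Knockout mice compensate by roughly doubling many proteins, but plasma stripped in a tube cannot compensate. Measure what remains, since the resin may dilute or remove other carriers.

Fourth, run both plasmas alongside free-probe and unconjugated controls, and titrate each to compare overall affinity. Tight binding to isolated lipoproteins need not produce much lipoprotein signal in plasma.

Fifth, selectively deplete the suspected carrier and add it back. Loss and restoration of binding support an identity, which elution position alone cannot establish.

The evidence for a persistent peak comes from one conjugate in mice, and HRG is unconfirmed, so monkeys may differ. The calculation is also only a rough equilibrium guide. Columns can lose rapidly dissociating complexes, and scarce carriers may saturate at therapeutic concentrations.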